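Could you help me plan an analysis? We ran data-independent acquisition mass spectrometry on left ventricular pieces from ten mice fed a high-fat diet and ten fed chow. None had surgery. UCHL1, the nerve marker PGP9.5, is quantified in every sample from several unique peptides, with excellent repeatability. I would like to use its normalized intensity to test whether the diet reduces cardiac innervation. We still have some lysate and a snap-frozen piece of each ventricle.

Use the frozen pieces to answer this, and do not grind them. Your peptides identify UCHL1 reliably, but they cannot tell you which cells made it. Cardiomyocytes express it, and their mass is so great that they appear to contribute about three quarters of the total even in healthy mouse myocardium. Mass spectrometry pools those sources just as a blot does.

The ratio you would measure is R = fN + (1 − f)M, where f is the neuronal share on chow, and N and M are the fold changes in nerves and other cells. If f is 0.25, losing half the nerves gives R = 0.875. A rise of about 17% in the other cells would erase even that dip, and normalization cannot separate the two.

Here is the plan.

1. Cryosection and post-fix one piece to see whether fibers survived freezing.
2. Cut the remaining hearts at matching regions, depths and orientations. Stain for PGP9.5, cardiac troponin T and tyrosine hydroxylase, adding vesicular acetylcholine transporter if cholinergic fibers interest you.
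3. Set thresholds against myocyte staining in both diets, and keep only fiber-shaped profiles outside myocytes. Inspect the masks for stray muscle signal.
4. Divide fiber area by myocardial area, average per mouse, and express each value relative to the chow mean. Confirm that the independent nerve marker supports the result.
5. Measure myocyte size, since hypertrophy can lower density without any fiber loss.

If sectioning fails, blot the lysate for tyrosine hydroxylase against total protein. Call that sympathetic marker abundance, because the amount per fiber can vary. List your existing measurement as total myocardial UCHL1.

The myocyte share rests on sparse evidence from young adult mice and may differ on your diet. Before adopting any bulk protein as a nerve index, establish its neuronal share in denervated or cell-specific knockout tissue.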